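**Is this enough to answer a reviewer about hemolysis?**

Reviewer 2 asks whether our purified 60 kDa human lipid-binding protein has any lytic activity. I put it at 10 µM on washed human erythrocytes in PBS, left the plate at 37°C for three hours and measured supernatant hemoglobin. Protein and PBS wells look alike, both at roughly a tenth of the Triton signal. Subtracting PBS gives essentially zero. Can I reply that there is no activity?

**Accepted answer**

Not yet. You have shown that lysis is no greater than in PBS. Protein tends to stabilize washed erythrocytes, so your sample wells may have less spontaneous lysis than the wells you subtracted, with real activity making up the difference. With your background, that could hide up to roughly 10% hemolysis, well over the usual 2–5% limits.

Rerun with **10 µM bovine serum albumin (BSA) in the identical buffer** next to your protein, PBS and Triton wells. Convert absorbance to percent lysis using:

100 × (A_protein − A_BSA) / (A_Triton − A_BSA)

Give the reviewer that value and the separate PBS reading. There is no established figure for how far BSA and PBS will differ, so your plate has to tell you.

Take a time-zero reading too. If BSA ends far above it, shorten those three hours or get fresher cells. If your protein comes out just above BSA, run several doses and another inert protein before calling it lytic, since weaker protection could also explain that.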